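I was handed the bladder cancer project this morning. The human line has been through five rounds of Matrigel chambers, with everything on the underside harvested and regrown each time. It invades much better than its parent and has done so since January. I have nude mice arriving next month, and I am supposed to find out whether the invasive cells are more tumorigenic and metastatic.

Most people would start by comparing growth curves and counting metastases. But whose growth would I be measuring? Lasting invasiveness doesn't exclude a large parental-like remainder, which could build nearly every lesion. I need a heritable marker first, so I'll compare DNA content and copy number. Then I'll measure the selected population's fraction in the syringe and among human tumor nuclei from each unfixed lesion, checking ancestry with a second marker. I'll credit only what I recover. If it vanishes, I'll purify it, retest invasion and inject it alone.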